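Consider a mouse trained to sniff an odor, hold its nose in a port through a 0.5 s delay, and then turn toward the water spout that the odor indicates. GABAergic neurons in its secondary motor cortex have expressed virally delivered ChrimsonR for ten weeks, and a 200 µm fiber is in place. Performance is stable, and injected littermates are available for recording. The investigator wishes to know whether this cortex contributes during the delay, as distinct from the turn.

The answer depends on how soon cortex recovers. Borrowing 40 Hz from channelrhodopsin-2 work, or spacing pulses by channel and synaptic decay times, can overestimate the necessary rate roughly fourfold. The circuit may then remain inhibited during the turn, making a movement deficit look like a delay deficit. A taper is no assured remedy.

A better starting point is 10 Hz, with 2 ms pulses of 635 nm light at 2 mW from the patch cable. Because support for these values is limited, they are checked by optrode in awake littermates with equal expression time. Rates of 5, 10, 20 and 40 Hz each receive about 20 sweeps, comprising a 4 s baseline, a 0.5 s train and several seconds of recovery. Each inhibited unit's suppression is one minus the ratio of train firing to baseline firing.

The correct rate is the lowest that nearly abolishes firing while allowing recovery very early in the turn. Lingering inhibition calls for a slower train, and spikes between pulses call for a faster one. Every region needs its own calibration, with the superior colliculus starting at 20 Hz.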